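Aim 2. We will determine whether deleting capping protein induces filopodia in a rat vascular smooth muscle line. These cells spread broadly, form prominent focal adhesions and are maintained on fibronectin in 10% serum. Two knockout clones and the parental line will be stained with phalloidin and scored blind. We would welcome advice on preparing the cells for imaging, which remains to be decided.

Review. The aim asks whether cells will extend something outward, in a line that anchors itself very firmly. Anchorage of that kind can override a change that favours protrusion. The probable reason is that a flattened cell has little slack in its membrane.

Should the maintenance coating be carried over to the coverslips, the counts could understate the effect, and the authors might conclude that capping protein does not restrain filopodia in smooth muscle. This is only a suspicion for their line. Cell types differ, and knockout melanoma cells make abundant filopodia on laminin.

In mouse fibroblasts, however, fibronectin does mask the phenotype: knockouts develop surplus stress fibers and focal adhesions there, yet produce numerous filopodia on uncoated glass or poly-L-lysine. I therefore recommend making adhesiveness an experimental variable. Plate all three lines sparsely on glass, poly-L-lysine (initially 0.01%, 30 minutes) and fibronectin (20 µg/mL, one hour), in constant serum. Fix gently, add a vinculin stain, and compare the knockout minus parental count across surfaces.

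If masking occurs, an excess should appear on the weaker surfaces, with enlarged adhesions and few filopodia on fibronectin. The authors should report a negative result only if it holds on the weaker surfaces too.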